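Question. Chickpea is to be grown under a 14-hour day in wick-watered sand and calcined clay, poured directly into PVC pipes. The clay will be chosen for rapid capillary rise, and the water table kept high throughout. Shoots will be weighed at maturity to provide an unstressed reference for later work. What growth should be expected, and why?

Model answer. The plan equates ample water with absence of stress. However, the materials housing an organism can limit it even when they deliver water correctly, and a reference group has nothing to reveal this against.

Here the unexamined materials are the PVC and the clay. Soybean in such pipes is stunted and shallow-rooted unless they are lined, and certain clays that wick well cause necrosis and early death. Neither effect is explained, so no firm prediction follows for chickpea. The reference may be too low, making later stresses seem mild.

The pipes should be lined with open-bottomed polyethylene sleeves, although no roots are wanted. Replicated lined and bare pipes, compared for shoot mass and rooting depth, would show whether chickpea shares the problem. The chosen clay should be accepted only after plants have reached maturity in it with healthy leaves.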